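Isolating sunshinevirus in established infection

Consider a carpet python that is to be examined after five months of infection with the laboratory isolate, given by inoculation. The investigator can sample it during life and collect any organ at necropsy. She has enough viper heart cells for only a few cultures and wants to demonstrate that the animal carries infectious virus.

The familiar rule of culturing the diseased organ fails here. By five months, lesions are found most consistently in the brain, but routine culture of that organ produces no virus. Liver and kidney often do produce it, and so do oral-cloacal swabs carrying high viral loads.

Sampling should therefore start in life. Each week, a swab is collected into 3 mL of sterile phosphate-buffered saline and assayed by quantitative PCR. Fluid from the richest swabs is passed through a 0.45 µm filter to reduce contamination and added to the cells. How much the selection and filtering improve recovery is unknown, but the procedure can provide an isolate from a snake whose organs later provide none.

At necropsy, liver and kidney may be pooled to save cells. Some infected animals are missed even with these tissues, so an absence of growth cannot clear the snake. The investigator should send the brain for histology, PCR and viral staining, and spend her few cultures on the best swabs and the liver and kidney pool.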